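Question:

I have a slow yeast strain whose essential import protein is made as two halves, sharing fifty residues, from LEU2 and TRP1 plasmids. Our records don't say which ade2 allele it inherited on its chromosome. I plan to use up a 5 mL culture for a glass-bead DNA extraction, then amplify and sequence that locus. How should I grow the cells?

Best answer: Expanding an impaired strain invites fitter variants to displace it. That is probably why dividing T cells with an HIV reporter lose viral copies over time, as cells expressing viral genes get left behind. In strains like yours, a night without selection can restore full-length protein, probably through recombination between the plasmids, and so disguise an import defect.

To mislead you, though, the winners must differ in the thing you measure. Rebuilding that gene leaves chromosomal ade2 untouched, so even a complete takeover would give the same sequence, and no cells are being kept. Grow them in ordinary YPD at 30°C until dense, extract the DNA and run your PCR.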